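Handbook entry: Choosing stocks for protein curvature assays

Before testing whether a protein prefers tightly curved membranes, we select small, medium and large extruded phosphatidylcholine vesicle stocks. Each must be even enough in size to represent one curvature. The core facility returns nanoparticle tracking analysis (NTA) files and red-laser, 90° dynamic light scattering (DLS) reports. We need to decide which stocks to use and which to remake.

1. Recover each NTA distribution by iterative maximum likelihood, since track noise otherwise broadens it. Begin with equal bins and finish when chi-squared between measured and predicted mean squared displacement histograms moves by less than 1%.
2. Leave the result weighted by number, as pᵢ = Nᵢ/ΣNᵢ. This choice matters most. Applying thin-shell scattering weights scarcely improves agreement on size and commonly gives a relative variance around 40% short of the DLS polydispersity index (PDI). A stock with mixed curvatures could then be accepted, blurring the protein's preference.
3. Work out m = Σpᵢdᵢ from the bin diameters. Allow it to sit up to 20% below the cumulant diameter, or 25–40% below as PDI nears 0.3, because such gaps are ordinary.
4. Work out RV = Σpᵢ(dᵢ − m)²/m². Favour stocks with both RV and PDI under 0.1 across replicates, and remake clearly broad ones, because neither measure is definitive alone.
5. Investigate width differences beyond about 0.08 with monodisperse beads and an aggregate check. These tolerances have limited backing, so for other angles or particles, try both weightings on several preparations first.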